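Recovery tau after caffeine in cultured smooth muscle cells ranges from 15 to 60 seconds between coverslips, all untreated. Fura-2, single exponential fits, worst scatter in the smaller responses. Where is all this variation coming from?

My best bet is poorly constrained fits or baseline drift, since both affect small responses most. The 340 and 380 signals can fade unequally, so check resting ratios: downward drift shortens tau and upward drift lengthens it. If they slope, fit an exponential to the pre-caffeine ratio only, as calcium may stay elevated afterwards, then extrapolate it and divide it out.

With a noisy or short tail, tau trades off against the plateau. Overlay peak-normalised traces from fast and slow coverslips. If they match, refit from a consistent point after the peak, fixing the plateau to baseline if cells return there. Record a long baseline and three to five minutes of recovery, and set a minimum signal-to-noise ratio.

If the traces really differ, check washout next, because lingering caffeine prevents stores from retaining calcium. Standardise flow and bath volume, and time the exchange with dye.

Then consider loading, as excess Fura-2 both shrinks and slows transients. If brighter cells at 360 nm recover more slowly, halve the dye. Hold temperature and passage steady too.

Where fits remain unstable, report half-decay time, summarised per coverslip.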